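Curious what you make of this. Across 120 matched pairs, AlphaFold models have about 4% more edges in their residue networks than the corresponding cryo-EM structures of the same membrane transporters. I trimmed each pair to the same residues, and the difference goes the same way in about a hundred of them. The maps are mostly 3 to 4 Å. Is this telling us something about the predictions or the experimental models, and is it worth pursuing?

My best bet is that it mostly reflects how the models were built. A hundred out of 120 is convincingly systematic, but at 3 to 4 Å side chains are often poorly placed or truncated, while AlphaFold supplies complete, well-packed ones. It deserves a few days of checks, though the edge count alone cannot say which model is nearer the truth.

Start with atoms, because matching residues does not match missing side chains. Keep only the heavy atoms present in both models, then compare heavy-atom and Cα networks. If the excess disappears, it comes from completeness or side-chain placement. If you already use Cα alone, go straight to the backbone explanations.

The likeliest of those is conformational state. AlphaFold may favour a more closed transporter, whereas the experimental structure may be held open by an inhibitor or nanobody. Map the extra edges onto the structures, and repeat the count within each rigid domain. Gains across the transport pathway suggest a state difference, while gains between residues three or four apart suggest more regular helices.

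Also check scale, since cryo-EM pixel sizes can be off by a percent or two, and a 1% linear change can shift contact counts by a few percent. Fit a scale factor when superposing the rigid cores, and repeat the analysis at several cutoffs. Calibration errors should go in both directions, so they are a weaker explanation for your consistent sign.

The most informative test is whether the gap shrinks as resolution improves, ideally using the same proteins solved at better than 2.5 Å. If it does, that implicates the experimental models. If it persists in well-resolved regions with matched states, a prediction bias becomes plausible, and you can ask whether the density contradicts the extra contacts. Analyse by transporter family, since homologues are not independent observations.

A surviving or state-specific difference would be worth writing up. Otherwise, you have a useful reason not to pool the two sources.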